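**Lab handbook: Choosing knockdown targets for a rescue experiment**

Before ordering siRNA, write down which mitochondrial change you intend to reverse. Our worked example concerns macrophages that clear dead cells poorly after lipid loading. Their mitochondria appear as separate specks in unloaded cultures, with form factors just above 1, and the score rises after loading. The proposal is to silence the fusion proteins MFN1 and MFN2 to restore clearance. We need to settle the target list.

1. **Hold the order.** The proposal assumes that a higher score means fusion. Form factor, perimeter²/(4π × area), also rises when a round mitochondrion buds or constricts to divide. If loading causes fragmentation, silencing mitofusins could worsen it.
2. **Find out whether the mitochondria grew or shrank.** The choice of target rests on this result. Prepare both groups for electron microscopy at the time point used for fluorescence. Measure the longest span of 100–150 profiles per group across several donors. Examine distributions as well as donor averages, because individual slices can miss the long axis.
3. **Revisit the highest-scoring objects.** Unbroken tubules favor elongation, whereas dumbbells and clumps may be dividing or adjacent organelles.
4. **Select the target from the combined evidence.** Smaller profiles make the fission protein DRP1 the more logical candidate. Longer profiles with continuous tubules justify testing the mitofusins. Unclear sizes justify neither choice yet.
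5. **Measure size again after knockdown.** A score returning toward 1 shows only that objects became rounder. Add live imaging if you intend to claim a change in fission or fusion rate.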